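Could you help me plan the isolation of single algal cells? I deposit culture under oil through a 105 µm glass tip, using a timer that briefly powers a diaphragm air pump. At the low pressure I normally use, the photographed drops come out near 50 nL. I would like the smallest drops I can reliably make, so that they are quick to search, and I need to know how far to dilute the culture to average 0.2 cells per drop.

Settle the drop size before diluting, because maximum pressure may roughly halve it. A weakly driven pump probably overcomes the tip's capillary resistance slowly, so it needs longer pulses and makes larger drops.

Start at full pressure and 10 ms. Trim 1–2 ms at a time, photographing replicates, and keep the shortest pulse without misses or sharply increased scatter. Calculate V = πd³/6, then dilute to 0.2/V, which is 8,000 cells per mL for 25 nL. Evidence across devices is thin, so verify the volume with fresh drops of diluted culture.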